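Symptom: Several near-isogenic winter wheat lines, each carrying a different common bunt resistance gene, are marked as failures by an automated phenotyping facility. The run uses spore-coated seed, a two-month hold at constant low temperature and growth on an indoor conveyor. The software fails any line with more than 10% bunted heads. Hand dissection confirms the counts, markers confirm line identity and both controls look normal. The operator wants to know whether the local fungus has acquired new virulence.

Likely cause: The software applies a field threshold to plants raised in a different environment. Sustained early cold and indoor growth can make substantially more genes appear overcome without any change in the fungus. Cold is the suspected driver, but this is unproven, and the affected genes may vary among sites.

Why the controls passed: Highly susceptible plants have little room to get worse, and very strong resistance holds in both settings. Neither control reveals movement in the other lines.

Remedy:

1. Change the failed calls to "unconfirmed" and retain the seed. Another conveyor run cannot separate new virulence from the effect of the facility.
2. Apply the original spore batch to the whole panel and both controls at about 0.75 g per 100 g of seed.
3. Establish an outdoor autumn trial in soil at 5–10 °C, with two or more randomized blocks and around 140 plants in each plot. Run it again the next year.
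4. Compute 100 × bunted heads / total heads, including heads with only one diseased spikelet. Do not trust a pass from a season in which the susceptible control is below about 50%.
5. Record virulence against a gene only where field incidence is repeatedly above 10%. Genes that stay at or below 10% remain usable. Marginal or contradictory results need a further field season.
6. Label genes that fail solely in the facility as possibly environment-sensitive, and deploy them with other effective genes. Leave the call open for any line that cannot overwinter outside.

Prevention: Restrict the facility to approximate ranking and finding strong resistance until its verdicts have been compared with field verdicts for every line, using identical inoculum. Do not program a universal offset, since each gene can respond differently. Conclusions do not extend to dwarf bunt or to spores from other areas.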